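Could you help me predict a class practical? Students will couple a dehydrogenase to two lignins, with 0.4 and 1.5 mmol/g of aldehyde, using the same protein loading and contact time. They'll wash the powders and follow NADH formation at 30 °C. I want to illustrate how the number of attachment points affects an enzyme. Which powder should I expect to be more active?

Your comparison counts the designed links, but changing their number also changes how much underlying material is left showing. Any extensive surface can grip dissolved molecules through many individually feeble contacts. Beads carrying DNA meant to capture lead, for instance, hold several metals in dilute buffer whatever the sequence, because backbone and support bind them too.

In your practical, lignin supplies that second grip. Both powders may take up nearly all the protein, and students taught that fewer bonds are gentler would predict the wrong winner.

Expect the 1.5 mmol/g powder to be more active, possibly many times over. That direction comes from limited experience with lignin, so rehearse with your enzyme. Sparse functionalization probably exposes more hydrophobic backbone, which inactivates the protein more than the additional bonds would. Even the better powder may show only a few percent of the free enzyme's specific activity.

Make 1.5 mmol/g your standard preparation, and have students compare activity per gram of washed solid. Give them a third tube of lignin whose aldehydes you have already reduced with sodium borohydride. If enzyme disappears from that supernatant too, they will have demonstrated adsorption without covalent coupling.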